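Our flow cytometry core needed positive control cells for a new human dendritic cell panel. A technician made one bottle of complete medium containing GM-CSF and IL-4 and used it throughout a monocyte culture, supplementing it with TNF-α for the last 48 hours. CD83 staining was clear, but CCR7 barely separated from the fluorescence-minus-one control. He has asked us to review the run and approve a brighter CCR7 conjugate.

Using one medium throughout is common, but its IL-4 suppresses the CCR7 that TNF-α should induce, even on CD83-positive cells. Before buying antibody, prepare a separate maturation medium without IL-4: RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Put the next batch of immature cells through three large cytokine-free washes before their 48 hours in it. Merely switching bottles risks carryover, and as little as 1 ng/mL is inhibitory. This advice rests on one laboratory's work, so stain a matched batch made the old way alongside.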